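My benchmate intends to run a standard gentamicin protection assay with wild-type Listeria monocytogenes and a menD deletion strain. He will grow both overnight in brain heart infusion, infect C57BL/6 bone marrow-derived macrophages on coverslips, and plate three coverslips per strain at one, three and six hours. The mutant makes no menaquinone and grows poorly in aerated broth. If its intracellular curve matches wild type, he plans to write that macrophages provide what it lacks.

He should expect matching curves, and they won't support that sentence. A menD mutant taken from rich broth multiplies normally in these macrophages for several hours, yet the same strain is impaired if its overnight culture was short of menaquinone. Cofactor brought along from the broth probably covers the first few doublings. Poor growth in aerated broth offers no protection against this misreading.

The essential revision is a second inoculum, grown overnight in minimal medium with 25 ng/ml menaquinone. He can't omit the supplement entirely, because the mutant won't grow. A third culture, in that medium with plentiful menaquinone, will control for the medium itself. Wild type should go through all three preparations.

He should infect with equal viable numbers, with and without 50 μg/ml menaquinone on the macrophages, and express growth relative to the one-hour count, since limited mutants enter slightly less efficiently.

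I would approve the plan with those changes. If the limited mutant is the only one to lag and menaquinone rescues it, his sentence should say that the need for menD depends on how much menaquinone the bacteria received beforehand.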